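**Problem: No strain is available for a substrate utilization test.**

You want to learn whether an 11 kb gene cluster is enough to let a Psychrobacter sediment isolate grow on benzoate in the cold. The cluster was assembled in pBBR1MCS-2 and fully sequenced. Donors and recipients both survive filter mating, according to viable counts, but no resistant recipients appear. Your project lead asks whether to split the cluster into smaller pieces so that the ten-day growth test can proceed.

**Likely cause:** Suspect the backbone before dividing the cluster. pBBR1MCS-2 works in many Proteobacteria, yet it can fail to replicate in Psychrobacter. In that case, neither a shorter insert nor a more efficient mating will produce true transconjugants. Your empty plates say nothing yet about benzoate metabolism.

This failure is known from only a few strains, and findings differ between laboratories. The unmodified vector is usable in at least one strain, so let the following checks decide for yours.

**Solution:**

1. Obtain a shuttle built on a native Psychrobacter replicon. This is the most important change. It also needs an E. coli origin, a marker selectable in your isolate and an origin of transfer.
2. If you cannot obtain one, amplify a Psychrobacter plasmid's replication gene together with its promoter and origin. Place the module in a mobilizable backbone, leaving existing functions intact. Avoid close relatives of the recipient's resident replicons because of possible incompatibility.
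3. For 11 kb of cargo, consider taking the module from a large plasmid. A benefit is plausible but has not been demonstrated.
4. Mate the empty shuttle into the sediment isolate, and run empty pBBR1MCS-2 beside it. Divide transconjugant counts by recipient counts. If only the shuttle gives colonies, replication is the likely obstacle. If both do, turn your attention to the insert. If neither does, confirm transfer into a known permissive host, then examine selection, restriction barriers and alternative replicons.
5. Purify transconjugants and recover intact plasmid. Grow them for ten days without selection on a carbon source they can use, then determine what fraction of colonies remains resistant.
6. Clone the whole cluster into the validated vector, and compare growth on benzoate with that of an empty-vector control.

Do not count on a ColE1 vector as a shortcut, because it is also unreliable across this genus.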